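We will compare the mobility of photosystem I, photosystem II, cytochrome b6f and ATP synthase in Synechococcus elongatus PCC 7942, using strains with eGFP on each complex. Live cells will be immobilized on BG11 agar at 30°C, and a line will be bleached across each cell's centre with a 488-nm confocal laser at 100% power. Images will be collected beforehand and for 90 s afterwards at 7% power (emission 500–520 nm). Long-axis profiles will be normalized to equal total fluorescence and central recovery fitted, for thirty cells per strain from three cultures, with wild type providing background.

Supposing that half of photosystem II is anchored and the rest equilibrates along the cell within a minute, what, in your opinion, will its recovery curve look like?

My first concern is that these cells are only a few micrometres long, so even a narrow line destroys a sizeable share of their eGFP. Would that make the mobile fraction look too small? Suppose the bleach leaves the centre at 0.30 of its starting intensity and the whole cell at 0.75. The anchored half then contributes 0.15 at the centre, and the mobile half eventually contributes 0.375, giving 0.525. That is only about a third of the raw loss recovered. But normalizing to equal total fluorescence turns those values into 0.40 just after bleaching and 0.70 at the end, exactly halfway back to 1. The planned normalization handles this, along with uniform fading during imaging.

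Next I wonder about signal returning without movement. Some eGFP can recover from a dark state, and intense light can alter the cells' own fluorescence. To change my reading, these would have to refill a substantial part of the dip. Photosystem II is abundant, the 500–520 nm window excludes most chlorophyll and phycobilin emission, and reversible eGFP bleaching is usually minor after a strong bleach. I would expect a modest error at most, and putting the wild type through the same bleach would reveal any background change.

Could the mobile pool mix before the first image? With equilibration taking up to a minute, its time constant is plausibly 15–20 s, so a bleach and first frame completed in about a second would miss little.

I therefore expect a sharp drop followed by a rise that is fastest at first, with a half-time of very roughly 10–15 s or less, levelling off by about 60 s and staying flat to 90 s. The plateau should lie about halfway between the normalized post-bleach and pre-bleach values, giving a mobile fraction near 50%. A central trough of about half the original depth will remain, marking the anchored photosystem II.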